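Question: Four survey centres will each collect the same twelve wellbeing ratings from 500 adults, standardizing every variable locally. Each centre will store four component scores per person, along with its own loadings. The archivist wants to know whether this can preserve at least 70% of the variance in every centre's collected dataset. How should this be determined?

Model answer: Unequal scales might let a few variables dominate, but standardization has dealt with that. More interesting is that several groups will have components estimated separately. Such solutions each absorb local noise and may orient their axes differently, so that exactly shared components often miss a congruence of .95. A question about sharing would call for a joint fit with equality constraints.

That mismatch may well arise here, but it cannot change the answer. Each dataset will be reconstructed from its own loadings, and rotating the retained components leaves their total explained variance unchanged. Even the noise belongs to the data being archived.

Ordinary separate PCAs are therefore right. For each centre, add the four largest eigenvalues of the correlation matrix and divide by twelve. The requirement is met if all four results are at least 0.70.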